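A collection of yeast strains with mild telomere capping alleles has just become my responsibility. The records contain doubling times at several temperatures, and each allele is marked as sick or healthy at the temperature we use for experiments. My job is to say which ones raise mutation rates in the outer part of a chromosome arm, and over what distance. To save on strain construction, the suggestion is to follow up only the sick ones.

I cannot drop the healthy strains. Doubling time reports on the majority, while mutations can come mostly from occasional survivors whose resection left 70 kb or more single-stranded and easily mutated. A bulk DNA assay could miss those cells too.

I will screen every allele for Ddc1 foci, then map reach by moving CAN1 from its native site to roughly 35, 50, 75 and 105 kb from the end. Even with normal growth, my working expectation is a fourfold rise at 50 kb that fades to nothing around 90 kb. Only one allele on one arm supports that shape, so each of ours needs its own curve.

Each construct and its wild-type match get twelve or more cultures at the semi-permissive temperature, with stocks and selection at 23°C. Twofold effects will need extra cultures. I will obtain rates from μ = f/ln(Nμ), where f is mutant frequency and N is final cell count, and rank alleles on medians with 95% confidence intervals. An excess caused by exposed DNA should disappear without REV3.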